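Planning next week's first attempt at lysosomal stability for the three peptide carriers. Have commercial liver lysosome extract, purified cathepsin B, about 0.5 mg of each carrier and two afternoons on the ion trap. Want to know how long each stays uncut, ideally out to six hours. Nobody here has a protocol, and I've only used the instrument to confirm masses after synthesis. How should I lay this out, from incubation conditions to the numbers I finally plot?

I'd use the first afternoon for the LC-MS method and a pilot, run the six-hour incubations on a separate bench day, and analyse the frozen samples on the second afternoon.

1. Make 1 mM stocks in low-binding tubes. A 200 µL reaction at 10 µM uses only 6 µg of a 3 kDa carrier, so there is plenty.

2. Use 50 mM sodium acetate, pH 5.0, with 2 mM fresh DTT at 37 °C, adding 1 mM EDTA for cathepsin B. Start with 0.05 mg/mL extract protein or 20 nM cathepsin B, preactivated for 15 minutes.

3. Include each carrier in buffer alone and with boiled extract, sampled at the start and end. Confirm activity with a standard cathepsin substrate. Adding 10 µM E-64 tests whether cysteine cathepsins are responsible.

4. Sample 20 µL at 0, 15, 60, 120, 240 and 360 minutes into 40 µL cold acetonitrile containing 1% formic acid and an unrelated peptide as internal standard. For time zero, quench before adding carrier. Spin, dilute fivefold with 0.1% formic acid and freeze.

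5. Run full scans with a C18 gradient of roughly 5 to 60% acetonitrile in 0.1% formic acid. On the first afternoon, check linearity, carryover and a 0 and 60 minute pilot, cutting the enzyme tenfold if little survives. Check recovery too, as cationic carriers can precipitate with protein. If it's poor, quench with aqueous 1% TFA instead.

6. Budget the injections. At ten minutes each, an afternoon holds about 24, enough for three extract curves and their boiled controls. Freeze the cathepsin B samples and replicates for an overnight queue or later slot.

7. Integrate the same charge states throughout. Check for oxidised full-length carrier (16 or 32 Da heavier), especially if it contains methionine. It is still uncut, so add any you find to the unmodified area in each sample, as the buffer control may not oxidise to the same extent. Divide by the internal standard and plot percent of time zero against time. If the total falls, fit an exponential decay and report the half-life, 0.693/k, with the enzyme concentration, since it depends on that. If over half survives, report "greater than six hours" and the percentage left. Look for fragments before calling any loss cleavage.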